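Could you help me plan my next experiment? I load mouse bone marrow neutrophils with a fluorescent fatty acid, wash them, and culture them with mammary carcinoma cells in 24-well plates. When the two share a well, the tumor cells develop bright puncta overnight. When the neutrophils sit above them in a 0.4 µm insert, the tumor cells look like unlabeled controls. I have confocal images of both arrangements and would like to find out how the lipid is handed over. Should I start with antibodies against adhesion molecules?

Test unfiltered conditioned medium alongside your inserts before ordering antibodies. A 0.4 µm membrane passes albumin-bound fatty acids and exosomes, but it may hold back large microvesicles and released lipid droplets. Your tumor cells could therefore stay dark even if transfer needs no contact.

1. Label and wash the neutrophils, saving the last wash. Incubate them in dye-free medium for about 24 hours as a starting point, checking viability because neutrophils are short-lived.
2. Spin the medium at 300 × g for five minutes. Keep the supernatant with any floating lipid, and confirm microscopically that no cells remain. Gentle handling matters most: sterile filtration, harder spins, or freezing can remove or damage large carriers.
3. Add about 500 µL to each recipient well. Run inserts and direct co-cultures at matched donor-to-recipient ratios.
4. Give other wells the same medium passed through a 0.4 µm filter. This separates filtration from differences in dose and timing.
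5. Apply the last wash to recipients to check for dye carryover. Also filter albumin-bound probe alone to see whether it sticks to the membrane.
6. Image at 6 and 24 hours, or later if signal is still emerging. Confirm internalization with confocal stacks.
7. Subtract background and calculate the fraction lost as 1 − (filtered signal / unfiltered signal).

If both unfiltered medium and inserts work, contact is unnecessary and some carriers are small. If only unfiltered medium works, contact is still unnecessary, and a large carrier is plausible. If neither works while direct co-culture does, your adhesion experiments become a reasonable next step.

Evidence that carrier size explains such disagreements is limited and indirect, so isolate and image the particles before naming a mechanism.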